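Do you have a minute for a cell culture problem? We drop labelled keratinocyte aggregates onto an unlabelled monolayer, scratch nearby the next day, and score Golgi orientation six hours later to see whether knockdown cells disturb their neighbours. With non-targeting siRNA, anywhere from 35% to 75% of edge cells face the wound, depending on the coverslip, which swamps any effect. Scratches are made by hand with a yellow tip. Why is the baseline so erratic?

My best bet is that the monolayers and wounds differ between coverslips. Keratinocytes adhere tightly to each other, so a yellow tip can lift or tear the sheet, leaving some edges migrating and others folded or damaged. Density adds to this, because overconfluent cells begin differentiating and polarise sluggishly. With a 120 degree scoring sector, 35% is chance, so your worst coverslips aren't responding at all.

Compare your best and worst existing images. Ragged, rolled edges implicate the scratch, whereas clean edges with crowded cells and few lamellipodia implicate the culture. If orientation is poor only near aggregates, suspect local crowding or transfection stress.

Next time, seed counted cells to reach confluence just as you add the aggregates, and keep passage, calcium and feeding times constant. Scratch once against a guide with a fresh tip, rinse gently and add warm medium. Photograph immediately, exclude lifted edges by a preset rule, and score about 100 cells blind per coverslip. Compare cells beside each aggregate with distant cells on the same wound, which cancels much of the coverslip variation.

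Run controls at 0, 3, 6 and 12 hours once, in case six hours catches them halfway through turning. If tearing persists, grow the cells against a removable silicone insert.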